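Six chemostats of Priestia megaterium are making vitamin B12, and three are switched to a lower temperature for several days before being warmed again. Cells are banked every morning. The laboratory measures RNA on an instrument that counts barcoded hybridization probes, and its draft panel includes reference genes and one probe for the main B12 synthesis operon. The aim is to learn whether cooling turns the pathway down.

Start with what sets a count. Near steady state, the RNA level of gene g is m(g) = s(g)/k(g), where s is the rate at which that gene is transcribed and k is its RNA loss constant. The rate s includes polymerases arriving from the leading promoter, less those that terminate early, plus those starting internally.

Cooling therefore changes the level by F(g) = (fold change in s)/(fold change in k). A shared promoter supplies only one ingredient of this ratio. The others can vary along the operon, so F can exceed one for a gene and fall below one for its neighbor. This shows that divergence is possible. How often it occurs is not well established, and the procedure follows from needing to check.

First, each F is a separate unknown, which replicating another probe cannot supply. List every gene with its role and give each a probe.

Second, the rates can change over time. Assay the mornings spanning cooling and recovery, and measure B12 per cell and a cold-stress indicator in the same samples, allowing for lag.

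Third, a count is proportional to RNA level, probe efficiency and sample loading. Define y = log2(target count) − mean log2(reference counts) to remove loading. Cooled y minus control y removes probe efficiency and estimates log2 F. Plot it by gene and day with confidence intervals.

Fourth, agreement means equal F across genes. Fit y against gene, temperature, day and their interactions, with random effects for chemostat and RNA sample. Test the terms containing both gene and temperature, since comparing separate p-values does not test equality.

Fifth, subtracting one gene's y from another's cancels the references. Check whether that difference moves with cooling, and confirm surprises with a second probe.

Conclude that the pathway is turned down only if the genes fall together, and unaffected only if all intervals exclude meaningful changes. Otherwise, report each gene and whether it follows B12.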